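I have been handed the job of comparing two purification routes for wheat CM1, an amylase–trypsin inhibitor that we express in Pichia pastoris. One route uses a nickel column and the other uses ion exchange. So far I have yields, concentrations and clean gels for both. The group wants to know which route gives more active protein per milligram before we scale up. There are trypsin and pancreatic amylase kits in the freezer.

First I need to find an enzyme that fresh CM1 from this host actually inhibits. Its family name is no guarantee. Pichia-made CM1, 0.19 and CM3 can be soluble yet inhibit neither α-amylase nor trypsin, and the same goes for CM3 from human cells. Our kits could score both routes as zero.

Human-cell CM3 does inhibit α-glucosidase, which is its best-supported readout. That evidence is thin, and my subunit and host both differ, so I can only treat this enzyme as a candidate.

I will exchange both preparations into phosphate at pH 6.8, since leftover imidazole could make the nickel route look better. Then I will preincubate dilutions with yeast α-glucosidase, add p-nitrophenyl-α-D-glucopyranoside and follow absorbance at 405 nm. Using blank-corrected slopes, inhibition is 1 − (rate with CM1 / rate with buffer).

If inhibition rises with dose, acarbose inhibits and mock purifications do not, I can rank the routes by IC50. If CM1 does nothing, I will try another α-glucosidase source and examine folding by circular dichroism before blaming either route.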